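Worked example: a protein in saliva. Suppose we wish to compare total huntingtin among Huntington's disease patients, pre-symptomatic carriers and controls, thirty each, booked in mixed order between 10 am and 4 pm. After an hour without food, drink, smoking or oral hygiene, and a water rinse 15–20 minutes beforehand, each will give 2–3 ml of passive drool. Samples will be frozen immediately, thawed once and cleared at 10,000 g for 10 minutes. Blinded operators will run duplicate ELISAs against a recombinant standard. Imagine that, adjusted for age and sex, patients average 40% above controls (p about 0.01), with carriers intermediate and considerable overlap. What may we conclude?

The first question is whether collection could have produced the difference. Salivary composition varies through the day, and huntingtin might vary with it. To create a 40% excess, however, there would need to be both a strong rhythm and a substantial separation in the groups' appointment times. Mixed booking prevents that separation. With thirty people per group spread across six hours, mean times would typically differ by roughly half an hour. Even a twofold drift across the window would then produce only about a 6% difference. Timing may add scatter, but it is an unlikely explanation for the result.

The second question is what the concentration represents. Huntingtin is largely intracellular, and freezing before clearing will release some from shed epithelial cells and leukocytes. The assay thus measures huntingtin recoverable from whole saliva. Disease-related differences in cell content or salivary flow could contribute appreciably to a rise of this size. Since all samples are handled alike, that bears on why the concentration is higher without undoing the comparison itself. Total protein, collection duration and a cell-content marker would help if the mechanism were pursued.

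The supported conclusion is that immunoreactive total huntingtin in saliva is higher on average in patients than in controls, by an estimated 40%, after allowing for age and sex. A p value near 0.01 implies a broad interval, roughly 10% to 70%. The intermediate carrier mean is consistent with a relationship to disease stage, but does not by itself establish that carriers differ from either group or that levels rise within individuals. Given the overlap, this is a group-level association and a candidate biomarker worth following longitudinally, with no claim yet to classify individuals or to reflect mutant huntingtin in the brain.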